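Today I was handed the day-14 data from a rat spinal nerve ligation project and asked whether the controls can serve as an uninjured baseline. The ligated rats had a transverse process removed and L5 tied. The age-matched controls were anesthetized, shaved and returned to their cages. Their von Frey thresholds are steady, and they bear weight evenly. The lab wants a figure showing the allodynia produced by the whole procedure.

A withdrawal threshold does not show how strongly a rat reacts to forces well above it. That matters after sham nerve exposure with bone removal, which can leave hyperalgesia behind normal thresholds. Labs differ on this, so with such shams I would check graded response curves against naive rats.

Our controls, however, were only anesthetized and shaved. They have no surgical injury to recover from. I will use them as the uninjured baseline, compare threshold changes between groups as usual, and attribute the difference to the whole procedure.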